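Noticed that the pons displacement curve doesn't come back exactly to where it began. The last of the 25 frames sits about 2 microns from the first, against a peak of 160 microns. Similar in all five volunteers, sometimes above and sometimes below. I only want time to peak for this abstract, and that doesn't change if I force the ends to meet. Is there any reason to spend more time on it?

No, you can go ahead with the abstract. The gap is only about 1% of the peak, varies in sign and doesn't affect your result. The last frame also usually falls just before the cycle ends, so it needn't match the first exactly.

For the write-up:

- Use the uncorrected curves, and mention if space allows that forcing closure left time to peak unchanged.
- State whether you timed from the ECG R wave or a finger pulse, since the pulse trigger arrives considerably later.
- Give the frame spacing, about 40 ms for 25 frames at 60 beats per minute, as that limits your timing precision much more than the gap does.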